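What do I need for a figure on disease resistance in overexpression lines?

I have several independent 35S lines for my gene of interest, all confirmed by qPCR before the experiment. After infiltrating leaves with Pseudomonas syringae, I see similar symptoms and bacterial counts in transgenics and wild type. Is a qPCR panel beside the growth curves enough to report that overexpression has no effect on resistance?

That figure could declare extra protein ineffective when the infected leaves never contained extra protein. Despite its "constitutive" label, 35S can give lower, similar or higher output within roughly a day of infiltration. Infection may also switch on the endogenous gene enough to wipe out a severalfold transcript difference. Your earlier qPCR could thus be too flattering or too modest.

Rerun the assay and take expression samples from the infiltrated leaves whenever you score disease, adding a harvest at 14 to 20 hours. Use wild type and at least two lines, each with untreated and time-matched mock controls. Measure RNA and protein with assays recognising both gene copies, normalised to references you have validated under infection.

The number your figure most needs is infected transgenic divided by infected wild type. Also show infected transgenic divided by mock transgenic, which tells you how the level shifted. Support for a decline is limited, and the disagreement among labs is unexplained, so rely on your own ratios. Report "no effect of overexpression" only where you demonstrated an excess.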